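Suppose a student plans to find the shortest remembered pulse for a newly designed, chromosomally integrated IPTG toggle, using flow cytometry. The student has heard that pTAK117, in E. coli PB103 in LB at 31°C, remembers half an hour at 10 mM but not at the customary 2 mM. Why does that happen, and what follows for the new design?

1. Why does the usual single-dose time course fall short? A dose that works continuously can miss brief pulses, overstating pTAK117's minimum more than twofold.

2. Why does more IPTG help? It may inactivate the repressor sooner and more fully. Leftover inducer is unlikely, since the circuit without feedback retains no response.

3. What should the student do? The new design needs checking. Compare 2 and 10 mM for 30, 60, 120 and 240 minutes, then wash, regrow and count switched cells, watching for poor growth. Report each minimum with its dose.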